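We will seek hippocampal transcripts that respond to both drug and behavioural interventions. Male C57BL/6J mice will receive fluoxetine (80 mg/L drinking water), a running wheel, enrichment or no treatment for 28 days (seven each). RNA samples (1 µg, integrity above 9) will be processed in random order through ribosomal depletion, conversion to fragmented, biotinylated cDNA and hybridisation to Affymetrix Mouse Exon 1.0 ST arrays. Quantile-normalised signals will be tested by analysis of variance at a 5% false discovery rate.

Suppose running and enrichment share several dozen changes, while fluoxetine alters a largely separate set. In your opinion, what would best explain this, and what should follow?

The best explanation is that running and enrichment engage overlapping hippocampal biology, while fluoxetine at this dose and duration produces a largely different transcriptional response. The shared behavioural set deserves follow-up, but the result would offer little support for a broad signature common to all three interventions.

This is biologically reasonable. Both wheels and enrichment increase movement and sensory stimulation, with consequences for neuronal activity and plasticity. Fluoxetine acts first on serotonin reuptake, followed by adaptation of receptors and their signalling. Similar behavioural benefits need not involve the same transcripts.

Could labelling, hybridisation or normalisation have manufactured the pattern? Such an error would have to track treatment, affecting running and enrichment samples in one way and fluoxetine samples in another. Here the RNA is uniformly intact, the input is equal and processing order is random. Probe-specific biases apply to every group, while variation between preparations should mainly add noise across the seven animals. Quantile normalisation is also well suited to a situation in which only a small fraction of transcripts change. With false discoveries controlled at 5%, a few entries may be wrong, but array artefacts are not a credible explanation for the overall pattern.

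The next step is to compare fold changes and test the treatments directly against one another in the existing data. This will identify which transcripts are most clearly specific, and whether any respond in the same direction to all three while narrowly missing one threshold. The two sets should then be examined for their pathways and cell types, since different transcripts may still converge on a common process. The strongest shared running and enrichment candidates can be localised within the hippocampus and tested for a role in behaviour, with the fluoxetine set pursued as a separate response.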